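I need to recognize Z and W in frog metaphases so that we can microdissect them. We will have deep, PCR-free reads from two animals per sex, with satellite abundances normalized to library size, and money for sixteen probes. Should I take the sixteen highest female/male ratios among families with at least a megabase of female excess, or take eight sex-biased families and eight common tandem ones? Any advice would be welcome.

Most people would worry first about amplification distorting repeat counts, but your PCR-free libraries take care of that.

I am more concerned that each count adds the chromosomes you want to all those you don't. Whenever sources are pooled, a big shared contribution dilutes a real difference, and a variable one can manufacture a false difference. Pooling also erases location.

In your frogs, the unwanted contribution is autosomal. If the autosomes hold fifty times as much of a family as Z does, a fivefold enrichment on W gives a ratio of just 1.08. Meanwhile, an autosomal cluster that happens to be larger in your two females can supply both the top ratio and megabases of excess. Your filter would pass it, sending your needle toward an autosome, and would reject small families confined to W.

Take the second option, because ratios alone miss useful probes, including those with equal amounts at different positions on Z and W. Spend up to eight on families with ratios of at least 2, no male reads, or ratios below 0.75. Start with the most abundant in each direction, but keep rare, strongly female-biased ones eligible. Choose the others regardless of ratio, from both the most abundant tandem families and those around 0.1–0.25% of the genome. Before dissecting, confirm the patterns in several frogs of each sex.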